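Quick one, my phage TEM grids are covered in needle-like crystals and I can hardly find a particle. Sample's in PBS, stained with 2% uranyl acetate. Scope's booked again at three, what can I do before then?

Those needles are almost certainly uranyl phosphate, because PBS precipitates the stain. Make fresh grids and wash the phosphate off first.

1. Spin the stain at top speed for five minutes, or filter it at 0.22 µm.
2. Adsorb 3–5 µl of phage to a glow-discharged carbon grid for one minute.
3. Blot, then touch the grid to three drops of water, without letting it dry.
4. Touch it to one drop of stain, hold on a second for 30 seconds, blot and air-dry.

If your phage dislikes water, wash with 100 mM ammonium acetate. Make a backup with 2% phosphotungstate at pH 7 if you have it, since it tolerates phosphate. Aim for at least 10⁹ PFU/ml, and adsorb for five minutes if you're near that limit.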